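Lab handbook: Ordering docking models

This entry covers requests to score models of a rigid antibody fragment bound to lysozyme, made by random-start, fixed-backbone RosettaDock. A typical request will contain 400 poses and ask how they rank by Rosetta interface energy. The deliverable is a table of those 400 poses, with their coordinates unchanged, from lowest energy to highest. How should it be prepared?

Random starts can miss deep non-native funnels, which matters when a winning native is taken as proof of a good energy function. Here the poses are fixed and only their order is wanted, so no further search is needed.

1. Check that all files use the same chain definitions, so that you score the same interface each time.
2. Score every pose with identical settings, so that the energies are comparable.
3. Sort by interface energy and send the table, because an unsampled basin cannot change the order of these 400.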